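A result expressed against a reference changes whenever the reference does. Today's reading gave me two examples.

In leaves, a reducing agent is used to define the bottom of a fluorescent peroxide sensor's scale. In plants with altered redox balance it can oxidise the sensor instead, probably by triggering peroxide production. The bottom rises, and oxidation is underestimated.

In yeast, repair is scored as colonies from cut DNA over colonies from a circular control. A circle carrying telomere repeats can yield few or none in cells short of nuclear Pif1 helicase, probably because it struggles to persist. Repair then comes out inflated or undefined.

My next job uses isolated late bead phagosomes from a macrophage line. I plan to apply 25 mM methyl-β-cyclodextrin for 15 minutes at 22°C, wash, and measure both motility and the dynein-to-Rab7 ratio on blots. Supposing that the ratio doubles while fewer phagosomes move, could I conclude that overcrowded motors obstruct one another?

Again the comparison assumes that the standard ignores the condition under test, and a depressed standard would create an increase. Rab7 is my control plasmid, and extraction is my mutation. Besides, washed organelles have no cytosol to supply extra motors. I could be explaining crowding that doesn't exist.

Cholesterol extraction can remove around half of Rab7 and flotillin, leaving dynein bound but more evenly spread. That would give both the doubling and the poor transport. Since labs report differing outcomes, I'll check with blots matched for beads by optical density at 600 nm, reading each protein alone. I'll also trace dynein around 20 or more phagosomes per condition, blind, for mean intensity and patchiness. Even if clusters disperse, I can't blame them over Rab7 loss without a treatment that disperses them and verifiably spares cholesterol, Rab7 and dynein.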